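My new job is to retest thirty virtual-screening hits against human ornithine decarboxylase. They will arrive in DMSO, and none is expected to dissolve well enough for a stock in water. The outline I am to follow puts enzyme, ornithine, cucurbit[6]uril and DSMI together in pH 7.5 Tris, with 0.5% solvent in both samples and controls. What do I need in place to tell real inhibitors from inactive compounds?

Above all I need a window, and this outline throws most of it away. DMSO at 0.5% dims the host-dye complex by itself. Putting it in my controls just makes them equally dim.

With water ruled out, I need the solvent down to 0.005% when I read. So I'll run the reactions without reporter, then take timed 2 µL samples into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, reading after more than 10 minutes in the dark. That extra transfer is worth it, and I'll rewrite the outline around it.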